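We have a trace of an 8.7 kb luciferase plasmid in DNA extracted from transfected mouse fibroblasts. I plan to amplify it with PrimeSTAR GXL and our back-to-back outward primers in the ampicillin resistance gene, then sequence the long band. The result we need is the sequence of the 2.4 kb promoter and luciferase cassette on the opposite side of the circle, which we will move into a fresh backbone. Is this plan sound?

A hasty report would call the entire plasmid verified, although about 50 bases of the product come from your oligos. That matters when the question includes the primer sites. In that case, an inward pair spanning about 130 bp is useful, because GXL also makes a full-circle product with internal copies of both sites.

Your primers, however, sit in a backbone that you will discard, kilobases from the cassette. Every base you need will be copied from the template, so go ahead with the pair you have.

Run your usual long PCR alongside a no-template control. Check for an 8.7 kb band on a 0.7% gel, and titrate the input or lengthen the extension if it is weak. Purify and sequence the product, trim the primers and assemble the reads. Compare the cassette with its expected sequence, then map the reads back and look for sudden changes in depth that could indicate deletions. Report the cassette sequence, and check the new construct after subcloning as you normally would.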